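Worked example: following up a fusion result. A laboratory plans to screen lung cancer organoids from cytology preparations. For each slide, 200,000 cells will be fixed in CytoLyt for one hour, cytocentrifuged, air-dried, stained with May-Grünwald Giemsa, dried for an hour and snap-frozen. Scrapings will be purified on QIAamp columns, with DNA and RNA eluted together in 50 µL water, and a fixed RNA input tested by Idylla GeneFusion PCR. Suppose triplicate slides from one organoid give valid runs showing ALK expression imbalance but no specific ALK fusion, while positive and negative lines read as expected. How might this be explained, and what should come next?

I picture myself as an organoid cell dropped into CytoLyt. Within minutes, methanol is disrupting my membranes and my metabolism is failing. Could I switch on ALK as I die? I would need to make substantial new RNA selectively from its 3′ end, and I have little time or energy for that. For most of the hour I am simply holding the transcripts I already had.

Next I am spun onto glass and dried, which largely halts my RNases. The aqueous stain and rinse give them another brief opportunity before I dry again and freeze. My ALK RNA may therefore be nicked. Could that mimic imbalance? I would need appreciable full-length ALK to begin with, which most lung epithelial cells lack, and then preferential loss of its 5′ target. Alternatively, damage would have to erase a fusion junction while sparing the 3′ target. With short amplicons, valid RNA controls and correctly behaving control lines, neither is likely to explain three matching slides. I probably reach the column with my original expression pattern intact.

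So why would I contain excess 3′ ALK? Most likely, a rearrangement has put my kinase domain under another gene's promoter. The specific assays recognise only selected junctions, so an uncommon partner or breakpoint escapes them while still producing imbalance. I could instead be expressing ALK without a fusion, through alternative transcription initiation or neuroendocrine differentiation, and repeating the same assay would not distinguish these possibilities.

My reading is a probable ALK fusion outside the panel's coverage, still needing confirmation. I would send fresh or frozen organoid for partner-agnostic RNA sequencing, such as anchored multiplex PCR, and run ALK immunohistochemistry on a formalin-fixed cell block, adding break-apart FISH if they disagree. I would confirm the finding in the patient's tumour before it guided treatment.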